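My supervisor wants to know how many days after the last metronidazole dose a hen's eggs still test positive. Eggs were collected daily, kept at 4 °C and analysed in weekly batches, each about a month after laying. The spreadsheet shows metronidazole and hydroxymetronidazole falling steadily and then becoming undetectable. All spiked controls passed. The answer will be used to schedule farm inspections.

The detection window depends on the weakest positives, and those are the ones a month of refrigeration can erase. I would expect only about two fifths of the parent drug and a quarter of the metabolite to remain. Reading off the last positive day could therefore give too short a window for fresh eggs. Controls spiked at extraction would show nothing wrong.

I cannot repair this by scaling up. The loss estimates are weakly established, and a missing peak gives me no number to scale. I will report the last positive day as a lower bound, with the storage history attached.

For a usable endpoint, I need portions frozen at collection or a new collection. New eggs should be homogenised on arrival, sampled for an initial assay and frozen in single-use tubes at −20 °C, where both compounds keep for a month. I will analyse them within that time and check retention by dividing replicate stored results by the initial ones. Older frozen portions would need their own stability evidence.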